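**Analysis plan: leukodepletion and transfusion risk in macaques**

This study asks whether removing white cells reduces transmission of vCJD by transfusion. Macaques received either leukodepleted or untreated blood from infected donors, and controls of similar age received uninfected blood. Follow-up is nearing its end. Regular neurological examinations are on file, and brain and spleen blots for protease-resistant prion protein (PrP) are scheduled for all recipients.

We will fix cervical, thoracic and lumbar spinal cord, with dorsal roots, from every animal and perform PrP immunohistochemistry whatever its health or blot result. Leukodepleted blood may cause spinal disease without classical vCJD, which brain and spleen testing would record as protection. Evidence in macaques is sparse, so staining will be validated on positive and aged negative cord.

Brain and spleen will also be immunostained. A blinded reader will grade brain and cord lesions against the controls.

Animals with resistant PrP or specific deposits anywhere will count as infected. Those with only unexplained neurological signs or excess lesions will count as suspected, since disease without detectable abnormal PrP can be transmissible in mice. Negative PMCA or RT-QuIC will not clear them. We will investigate other causes and retain frozen tissue for bioassay. Otherwise negative animals lacking cord histology will be indeterminate.

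We will report 1 − (leukodepleted attack rate ÷ untreated attack rate), with confidence intervals, for blot-positive, all infected, and infected plus suspected animals. A decline across these definitions will suggest atypical breakthrough.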